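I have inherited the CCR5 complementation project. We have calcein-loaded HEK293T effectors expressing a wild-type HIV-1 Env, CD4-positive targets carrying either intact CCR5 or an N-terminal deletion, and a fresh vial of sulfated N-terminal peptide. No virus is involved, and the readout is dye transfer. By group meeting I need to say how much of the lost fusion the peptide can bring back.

My instinct is to mix everything at 37°C, but that could understate rescue severalfold. Engagement of the shortened receptor seems to take hours, and Env probably inactivates meanwhile. I need a cooler pause, with peptide there from its first minute. The slow step apparently depends on bound peptide, so a late addition would waste the wait.

First I'll find each receptor's warmest nonfusing temperature, testing the deletion with peptide. I expect about 27°C for the deletion and 18°C for intact CCR5. Sharing the colder incubator would leave the deletion poorly engaged.

Then I'll combine the cells with 200 μM peptide, hold for two hours, and give them two more at 37°C without washing. The intact reference waits at its own temperature.

With F = fused/(fused + unfused targets touching effectors), percent rescue is 100 × [F(deletion with peptide) − F(deletion alone)]/F(intact).

Wells given saturating gp41 inhibitor just before warming should stay unmixed. Since the timing evidence rests on one Env, I'll include direct-coculture, late-peptide and longer-hold wells. I'll also report receptor densities and call the answer rescue capacity under favorable conditions.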